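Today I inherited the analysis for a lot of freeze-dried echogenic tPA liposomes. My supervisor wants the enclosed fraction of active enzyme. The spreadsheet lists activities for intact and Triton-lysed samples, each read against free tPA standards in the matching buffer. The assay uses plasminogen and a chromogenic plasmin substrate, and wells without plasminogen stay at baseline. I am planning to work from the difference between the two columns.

Could enclosed tPA contribute to my intact reading? That happens when it directly cleaves a small peptide that gets into the liposomes, and I would then need to measure PAI-1-resistant activity. My signal, however, requires plasminogen, a protein that stays outside. The intact column therefore reports accessible enzyme, and the lysed column reports the total.

I'll go ahead with **100 × (lysed − intact)/lysed**, since the matched standards already handle Triton. These preparations behave differently between labs, so I'll check that lysis is complete and that the answer holds across dilutions.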